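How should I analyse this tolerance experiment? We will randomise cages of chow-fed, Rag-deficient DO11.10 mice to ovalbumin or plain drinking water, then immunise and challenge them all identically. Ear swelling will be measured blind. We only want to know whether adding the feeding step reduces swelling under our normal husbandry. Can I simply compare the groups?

Your controls may receive something like the treatment from their surroundings, which tends to narrow a difference. Brain slices, for instance, can respond weakly to a drug, probably because cutting releases their own activating peptide first. Similarly, your strain can exceed wild-type gut Treg percentages without ovalbumin, probably through food or microbial antigens. Colonies differ, so studies of Treg induction should check each tissue and diet.

But this misleads only when the control is taken to represent no stimulation or no Tregs. You are asking what feeding adds under normal husbandry, and any background properly belongs in both arms. Compare swelling directly, with cage as the experimental unit, and report the difference with its confidence interval.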